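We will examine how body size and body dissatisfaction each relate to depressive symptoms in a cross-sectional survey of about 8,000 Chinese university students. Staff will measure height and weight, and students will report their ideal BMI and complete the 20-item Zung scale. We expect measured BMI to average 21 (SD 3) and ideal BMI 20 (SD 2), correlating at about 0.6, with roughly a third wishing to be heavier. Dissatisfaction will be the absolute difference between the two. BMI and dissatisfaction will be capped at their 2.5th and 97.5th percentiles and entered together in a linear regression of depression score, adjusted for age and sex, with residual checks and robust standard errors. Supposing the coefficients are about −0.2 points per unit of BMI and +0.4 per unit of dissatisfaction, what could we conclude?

Since dissatisfaction is calculated from BMI, we first need to know whether the model can separate them. From our expected values, the signed gap between measured and ideal BMI would correlate with BMI at about 0.75. However, a third of students wish to be heavier, and taking the absolute value folds their scores upwards, reducing the correlation to roughly 0.4. That gives a variance inflation factor near 1.2, which is negligible with 8,000 students. Assuming a residual SD of about 9 points, standard errors would be roughly 0.04 for BMI and 0.07 for dissatisfaction, so both coefficients would be stable and clearly different from zero.

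We could therefore conclude that the two have separate, modest associations with depressive symptoms, although a cross-sectional survey cannot establish causal direction. Among students of the same age and sex, each additional BMI unit goes with a score 0.2 points lower at equal dissatisfaction, while each additional unit of dissatisfaction goes with a score 0.4 points higher at equal BMI.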